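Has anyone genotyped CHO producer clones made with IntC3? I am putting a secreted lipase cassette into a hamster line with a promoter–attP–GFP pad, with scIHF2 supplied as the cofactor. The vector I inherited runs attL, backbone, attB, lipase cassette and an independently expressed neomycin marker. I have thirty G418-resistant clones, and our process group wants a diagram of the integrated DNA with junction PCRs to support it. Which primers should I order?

Include a backbone primer, because your insert may well begin with backbone. It is tempting to draw attP reacting with its natural partner attB, perhaps after the vector has looped out its bacterial portion. With both sites on a donor, however, IntC3 favors attL and inserts the complete plasmid.

Your working diagram should therefore read promoter, attP, backbone, intact attB, lipase, marker, attL and GFP. Order a promoter/backbone pair for the left boundary and a marker-end/GFP pair for the right. Also draw entry through attB and entry of a circle lacking backbone, and run primers for those alongside. G418 survival cannot distinguish these outcomes.

Subclone the hits, sequence both boundaries, verify the interior by PCR, and count copies on a Southern blot using a fragment that reaches flanking DNA.

The preference rests on limited work in human cells, so test it in CHO. If all n independent targeted clones share a route, 0.05^(1/n) is the one-sided 95% lower bound on its frequency among recovered clones. Warn your process group that removing the backbone will probably take a separate, verified step.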